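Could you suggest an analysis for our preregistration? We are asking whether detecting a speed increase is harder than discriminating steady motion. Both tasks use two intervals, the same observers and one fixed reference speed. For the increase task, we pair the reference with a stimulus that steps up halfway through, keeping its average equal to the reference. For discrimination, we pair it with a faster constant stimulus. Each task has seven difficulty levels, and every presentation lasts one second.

Matching the averages puts your reference midway through the step, which determines the plan.

1. Register (v_end − v_reference)/v_reference as the primary measure for increases. Observers can solve that task from the difference between the endings. The total step is twice that difference and would build in an apparent disadvantage of roughly 1.4 to 2 times, or more if divided by onset speed.
2. Use (v_test − v_reference)/v_reference for discrimination. Fit both psychometric functions in the same speed coordinates and use a common accuracy criterion.
3. Estimate the increase-to-discrimination threshold ratio within observers. Treat a confidence interval wholly above 1 as support for your hypothesis. With identical, independent Gaussian noise per estimate, comparing endings yields 1 and comparing within-interval changes yields 0.71.
4. List the total step as a secondary outcome.
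5. Mix equal-speed pairs of unequal duration into discrimination, since your faster stimuli also travel farther. Test choices against 50% with a binomial test. Favouring the longer presentation suggests distance judgements, and favouring the shorter suggests duration judgements.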